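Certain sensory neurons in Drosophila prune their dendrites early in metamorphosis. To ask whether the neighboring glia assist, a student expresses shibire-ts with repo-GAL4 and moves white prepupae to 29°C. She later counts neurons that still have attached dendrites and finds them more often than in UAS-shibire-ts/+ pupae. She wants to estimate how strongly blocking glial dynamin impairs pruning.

**What would most people try first?** They would subtract the UAS-only frequency and attribute the remainder to shibire.

**Why might that mislead?** At neuromuscular junctions, repo-GAL4 alone can block half or more from dismantling while UAS-only controls appear nearly normal. Whether it also affects her dendrites needs testing.

**What should she do?** She should include driver × background strain from the first round, treat all three genotypes identically, and subtract the higher control frequency from the experimental frequency. A high driver baseline calls for backcrossing or another driver.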